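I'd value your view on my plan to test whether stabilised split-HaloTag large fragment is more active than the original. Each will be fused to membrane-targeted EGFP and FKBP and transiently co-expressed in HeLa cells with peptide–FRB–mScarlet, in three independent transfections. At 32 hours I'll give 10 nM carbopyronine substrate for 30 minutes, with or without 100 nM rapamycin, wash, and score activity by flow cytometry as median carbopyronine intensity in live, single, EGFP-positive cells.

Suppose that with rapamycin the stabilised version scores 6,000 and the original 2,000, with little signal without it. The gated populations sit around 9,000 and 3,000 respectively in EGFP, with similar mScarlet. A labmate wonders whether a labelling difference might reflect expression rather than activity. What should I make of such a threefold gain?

Let's follow the signal from the protein to the cytometer. Each large fragment is made on the same chain as EGFP, then folds, reaches the membrane or gets degraded. A stabilised fragment can spare the whole fusion from degradation, so equal DNA needn't give equal protein. EGFP is our estimate of what remains.

Rapamycin then recruits the peptide. Similar mScarlet tells us that the partner supply is comparable, but says nothing about the amount of large fragment. Low signal without rapamycin shows that labelling depends on recruitment and that little free dye survives the wash.

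Next, dye enters and attaches covalently, one molecule per reacting fragment. What remains after washing is therefore the number of fragments multiplied by the fraction labelled. Our EGFP-positive gate discards nonexpressing cells, but doesn't equalise expression among the rest, so the median carries both factors.

For abundance to explain the gain, it would need to differ threefold, and it does. We have 6,000 over 9,000 for the stabilised version and 2,000 over 3,000 for the original, both about 0.67. Your labmate's explanation accounts for the entire difference.

Could equal ratios hide a faster enzyme? They could if both versions label to completion within thirty minutes, or if peptide or dye delivery limits labelling. These numbers don't tell us that, so we shouldn't declare the intrinsic rates identical either.

We should read this as threefold more labelling per cell, matched by threefold more fusion protein, with no evidence of greater activity per molecule. That may be a useful benefit of stabilisation. To test activity, we can reanalyse the existing data as background-corrected carbopyronine per EGFP in each cell, comparing overlapping EGFP and mScarlet bins, and then run a short labelling time course. Faster labelling at matched expression would support the activity claim.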